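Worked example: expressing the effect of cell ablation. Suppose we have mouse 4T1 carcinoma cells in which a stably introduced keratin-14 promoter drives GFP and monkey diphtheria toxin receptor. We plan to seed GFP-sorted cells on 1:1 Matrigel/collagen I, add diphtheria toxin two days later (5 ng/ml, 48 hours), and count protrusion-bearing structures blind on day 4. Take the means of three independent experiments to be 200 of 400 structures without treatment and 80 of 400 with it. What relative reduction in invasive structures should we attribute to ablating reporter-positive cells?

I have 50% of structures bearing protrusions without treatment and 20% with it. Before crediting ablation, I want to consider what else the cells encounter.

Could the toxin act without the introduced receptor? Its efficient entry depends on membrane-bound HB-EGF, and the mouse version binds it very poorly, leaving mouse cells roughly a thousandfold or more resistant than sensitive primate cells. The dose of 5 ng/ml is about 80 picomolar, enough for cells bearing the monkey receptor but far below what normally harms mouse cells. Nonspecific uptake would have to suppress more than half of the invasion to explain this result, which is very unlikely over 48 hours. Toxin-treated parental cells would confirm that, but I don't need to assume a correction.

Next I consider the handling. Sorting stresses cells, GFP and the receptor add some expression burden, and Matrigel and collagen supply signals that influence invasion. Both arms share all of these, and the toxin's diluent should be negligible. The porous gel should admit a protein of about 60 kDa within hours, and any retention would tend to weaken ablation.

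Could killing itself affect the count? Since the cells were sorted for GFP, many may still carry the receptor, so treated structures may be smaller and contain debris. That is a consequence of the ablation I am measuring, although it means I cannot claim that removing equally many other cells would do less. With 400 structures in each arm, the fall is not simply due to having fewer structures to score.

I would therefore attribute a 60% relative reduction in invasive structures to ablating reporter-positive cells, calculated as (0.50 − 0.20)/0.50. That is an absolute fall of 30 percentage points, or 120 fewer protrusion-bearing structures per 400, leaving invasion at 0.4 times the untreated level.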